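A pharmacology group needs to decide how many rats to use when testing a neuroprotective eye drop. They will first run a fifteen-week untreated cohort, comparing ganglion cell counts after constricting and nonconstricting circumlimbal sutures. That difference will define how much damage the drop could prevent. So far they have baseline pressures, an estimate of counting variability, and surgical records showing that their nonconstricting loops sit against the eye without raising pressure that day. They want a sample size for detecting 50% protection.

Tie the controls very loosely, with visible gaps above the conjunctiva, and verify their pressure weekly before using their counts in any calculation.

A loop resting against the eye appears to tighten, often bringing sustained hypertension within three to five weeks, even after growth stops. Let D be the true cell loss and f the fraction of controls sustaining similar damage. The measured loss is then (1 − f)D. For 80% power at two-sided 5% significance, each group needs about n = 16s²/d² rats, where s is the between-animal standard deviation and d = D/2. Using the diluted loss inflates n by 1/(1 − f)². If half the controls convert, the answer is about four times too large.

Obtain D as follows.

1. Run 8-0 nylon through five or six subconjunctival anchors, 1.5 mm behind the limbus, closing with a slipknot and three simple throws.
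2. Inspect each finished sham and redo it if the gaps have closed. Easy forceps passage is insufficient, since flat loops allow it too.
3. Photograph pilot shams, track them for at least five weeks, and reproduce those remaining normotensive. This check matters because the evidence is limited to one strain and gives no gap size.
4. For immediate hypertension, tighten until forceps no longer pass easily. For gradual hypertension, lay the loop flat. Keep these groups separate, as their inflammatory responses differ.
5. Measure at two minutes, expecting roughly 45 mmHg with tight loops. A normal value cannot validate a sham.
6. Measure all rats weekly until week fifteen, awake and at a consistent hour.
7. Apply preset criteria checked against baseline, such as at least 80% of sham readings below 20 mmHg and, for gradual hypertension, at least 80% at 20 or above from week five. Examine individual trends and report exclusions.
8. Estimate D and s from accepted animals and calculate n. Count rats, because fellow eyes respond alike, and add spares for loose shams that still become hypertensive.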